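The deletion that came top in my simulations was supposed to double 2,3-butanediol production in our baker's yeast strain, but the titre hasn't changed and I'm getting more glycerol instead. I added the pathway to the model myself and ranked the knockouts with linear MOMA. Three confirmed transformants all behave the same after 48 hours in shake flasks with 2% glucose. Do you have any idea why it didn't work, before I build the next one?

My best bet is surplus NADH, especially if you deleted an ADH or PDC gene. Converting glucose to butanediol generates two NADH but reoxidizes only one, so when ethanol production is restricted, yeast disposes of the rest by making glycerol. Your model may instead respire it away, which yeast on 2% glucose has limited capacity to do.

Before building anything, compare parent and mutant in your usual flasks and in baffled flasks at 10% fill. Measure glucose, ethanol, glycerol, acetoin and butanediol at about 8, 12, 24 and 48 hours.

- If aeration lowers glycerol and raises butanediol, redox is the likely limit. Try expressing the water-forming NADH oxidase NoxE, moderately, since too much leaves you with acetoin.
- If acetoin and butanediol stay flat, the pathway probably can't take more pyruvate, a limit MOMA doesn't see. Strengthen cytosolic acetolactate synthase and decarboxylase.
- If acetoin accumulates while glucose remains, overexpress BDH1.
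- If butanediol peaks early and falls, harvest sooner, because it can be reoxidized after glucose runs out.

In the model, check your added reactions' cofactors and compartments, fit the parent to your measured rates and restrict oxygen uptake. Then minimize and maximize butanediol with the MOMA distance fixed at its optimum. Linear MOMA often has tied solutions, so the doubling may have been an arbitrary pick. Rerank by the minimum.

MOMA rankings can also depend on how equations are written, since doubling a reaction's coefficients halves its flux and its penalty. Repeat the ranking with MiMBl (Minimization of Metabolites Balance), which avoids this by minimizing changes in each metabolite's total production. Favour deletions that still rank well, and build the next strain once the model reproduces this one's glycerol.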